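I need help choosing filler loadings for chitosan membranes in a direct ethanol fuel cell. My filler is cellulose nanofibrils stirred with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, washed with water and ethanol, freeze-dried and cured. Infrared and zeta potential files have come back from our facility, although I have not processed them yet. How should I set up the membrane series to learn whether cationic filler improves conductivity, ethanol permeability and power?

Open those files before casting anything, because your filler may be plain cellulose. Washing after a pH 4 reaction can remove essentially all of this silane, probably because little has condensed yet. If the zeta potential is still negative and there are no added alkyl bands, remake the filler at pH 8. These amounts treat one gram of dry cellulose.

1. Mix 33 g of 3 wt% fibril suspension with 133 mL methanol for 30 minutes in a hood.
2. Add 83 mL of 42 wt% methanolic silane to 333 mL water, bring it to pH 8 with dilute sodium hydroxide, and stir for two hours at room temperature.
3. Combine the two, confirm pH 8, and stir for 24 hours without heat. This stage matters most for retention.
4. Centrifuge, wash well with water and freeze-dry. Cure at 110–150 °C for one to three hours, beginning at the mild end because no optimum is known.
5. Wash a sample with ethanol and compare it with untreated fibrils. Require a positive zeta potential and infrared bands near 2850 and 1467 cm⁻¹. These establish retention but cannot tell grafted silane from deposited polysiloxane.
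6. Redisperse some powder and inspect it by electron microscopy. Expect fibril clumps and some particles of roughly 10 µm, presumably self-condensed silane.
7. Cast unfilled chitosan, chitosan with untreated fibrils, and chitosan with modified fibrils. Use the same loadings for both fillers, starting low, so that you can separate the effect of treatment from that of filler content.
8. Measure stiffness, ethanol permeability, conductivity and cell power under matching conditions.

Even properly cationic filler may not improve the cell. It can stiffen chitosan and slow ethanol crossover while leaving conductivity almost unchanged and cutting power, sometimes by more than half, possibly through agglomeration. Choose your loading on measured power as well as permeability.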